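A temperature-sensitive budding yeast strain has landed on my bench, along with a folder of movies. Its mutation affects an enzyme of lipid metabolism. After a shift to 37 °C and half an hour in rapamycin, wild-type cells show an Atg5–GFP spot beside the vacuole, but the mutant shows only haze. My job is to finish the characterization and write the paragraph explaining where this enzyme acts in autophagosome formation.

Most people would count spots in more cells and write that the enzyme recruits Atg5. Better counts wouldn't settle it, though. The same amount of Atg5, or more, could be spread across membranes too small and dim to see. I would then be blaming recruitment for a later failure. I need to find out physically where the protein is.

First, I'll grow both strains with and without rapamycin, copying the temperature shift and timing from the movies. An atg5 deletion will go alongside them.

Next, I'll break the cells in cold sucrose buffer, leaving out detergent. Two 15-minute spins at 1,600 × g should remove debris. I'll keep an aliquot as the total and spin the remainder for 20 minutes at 137,000 × g.

Then I'll probe total, supernatant and pellet for Atg12–Atg5 and Atg18. The totals matter because a warm mutant might simply lose protein or conjugate. Dpm1 will mark membranes and Pgk1 cytosol, which also tells me whether these spins suit my yeast. For each experiment, I'll divide target/Dpm1 in the induced mutant pellet by target/Dpm1 in the induced wild-type pellet.

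Lipidation gets its own measurement. I'll run the 30-minute samples on a 13% gel with 6 M urea, where Atg8–PE is the band the deletion lacks. Following it over time, with and without vacuolar degradation blocked, will help me tell slower production from faster loss.

The paragraph depends on the combination. A depleted pellet with unchanged totals would support a role in recruitment or retention. A normal or enriched pellet with less Atg8–PE would probably place the enzyme after membrane binding and no later than lipidation. If both are preserved, I'll consider an assembly defect.

Heat can also aggregate proteins, so I'll check that the pelleted signal floats with membranes. Even then, I won't call those membranes phagophores without immunoelectron microscopy.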